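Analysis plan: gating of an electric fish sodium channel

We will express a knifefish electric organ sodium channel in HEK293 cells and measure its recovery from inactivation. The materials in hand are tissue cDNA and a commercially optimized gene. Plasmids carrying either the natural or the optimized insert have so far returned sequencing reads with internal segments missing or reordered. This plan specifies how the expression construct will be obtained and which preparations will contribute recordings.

We will resynthesize the gene for maximum nucleotide divergence with an unchanged protein. We will not repeat standard optimization, which targets expression and can leave a gene unstable in E. coli.

The reference will come from directly sequenced cDNA amplicons. Each codon will be replaced by its most dissimilar synonym, with ties resolved away from the failed commercial version. After removing new repeats, promoter-like motifs, extreme GC content and rare-codon runs, we will calculate identity as bases matching the reference divided by coding length. With no validated cutoff available, we will select the lowest practical value, verify the translation and order it with supplier optimization turned off.

Recordings will be included only from preparations that pass digestion and full sequencing. Current density will be compared with that of mock-transfected cells, and low amplitude alone will not count as evidence of rearrangement.

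This strategy rests on limited experience with frog channels and may not transfer to fish. We will therefore regrow and resequence the plasmid before collecting data.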